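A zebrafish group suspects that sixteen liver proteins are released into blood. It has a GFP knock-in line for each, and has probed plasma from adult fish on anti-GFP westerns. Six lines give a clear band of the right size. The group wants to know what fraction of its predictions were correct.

A band requires both that a protein circulates and that its fusion is detectable. If a fraction p circulate and the blot catches a fraction s of those, the expected detection rate is p × s. Thus p ≈ (6/16)/s.

Reporting 6/16 assumes s = 1, yet disrupted secretion, tag removal and background can hide half or more, even from highly transcribed genes. Measure s by identically blotting at least five comparably tagged, known plasma proteins of varied abundance, size and processing, then dividing the number detected by the number tried. Small panels give rough estimates, and each blank remains inconclusive.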